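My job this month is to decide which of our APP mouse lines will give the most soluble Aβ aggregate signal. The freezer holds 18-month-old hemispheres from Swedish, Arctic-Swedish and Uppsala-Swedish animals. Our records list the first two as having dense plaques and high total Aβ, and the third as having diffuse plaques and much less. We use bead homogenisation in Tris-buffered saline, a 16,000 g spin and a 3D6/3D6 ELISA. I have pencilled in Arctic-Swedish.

A 16,000 g supernatant still contains large aggregates, probably including pieces of diffuse plaque released by homogenisation, while dense cores mostly pellet. Total Aβ could therefore mislead me. I will start with Uppsala-Swedish, whose rapidly aggregating peptide can leave few small oligomers but plenty of easily dispersed deposits. At 100,000 g the ranking can reverse, and I would favour the other two. Since the evidence is limited, I will split each line's supernatant, spin half at 100,000 g and titrate both halves, then choose the best source at our working force.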